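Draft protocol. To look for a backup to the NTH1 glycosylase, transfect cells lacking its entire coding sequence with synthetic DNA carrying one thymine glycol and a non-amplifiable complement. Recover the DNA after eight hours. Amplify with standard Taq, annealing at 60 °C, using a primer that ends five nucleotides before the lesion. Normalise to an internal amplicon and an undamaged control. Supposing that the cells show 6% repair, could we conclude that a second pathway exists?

Comments. Readers will first ask about residual NTH1, but a complete deletion rules that out.

The weaker link is that a small positive signal is being interpreted in an assay whose negative depends on stalling an enzyme. Stalled enzymes sometimes carry on, and their products are then indistinguishable from true positives.

Here Taq is the enzyme, and thymine glycol delays its signal by only about four cycles with such a primer. Wholly unrepaired DNA would therefore give about the 6% you propose to interpret. You could announce a backup pathway that is really polymerase bypass, while a real but weak one would be hard to resolve.

Discrimination improves when the primer spans the lesion and ends one nucleotide after it, conceivably because the damage deforms the neighbouring pair. Please revise as follows.

1. Make the primer's second-to-last base an A opposite the glycol. Expect a gap of five to six cycles, but compare endings from −1 to +2 on pure templates, since other sequences may rank differently.
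2. Retain non-proofreading Taq. A proofreading substitute leaves a gap of about one cycle.
3. Run ten cycles descending from 64 to 60 °C, then thirty at 60 °C, which should bring background towards 1%.
4. Measure that background, b, on untreated damaged substrate, and correct each apparent fraction, f, as (f − b)/(1 − b).
5. Claim NTH1-independent repair of this substrate only if the corrected value is reproducibly above zero and known mixtures resolve that level.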